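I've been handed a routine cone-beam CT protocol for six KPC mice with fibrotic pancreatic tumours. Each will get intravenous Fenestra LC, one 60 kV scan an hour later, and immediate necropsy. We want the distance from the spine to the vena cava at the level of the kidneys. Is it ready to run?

People will ask whether the imaging dose affects tumour growth, but these mice go straight to necropsy.

I notice a single early reading in an animal containing slowly supplied tissue. Stop any gradual build-up soon enough and it seems never to happen. Phage selections miss rare sugar-binding proteins that way, by ending before enough rounds have enriched them. Here the tumours will probably look dull, although Fenestra LC would make them patchily bright by 24 hours, in places as bright as liver.

That misleads only if tumour enhancement enters the answer. My measurement runs from bone to a large vein. Bone needs no contrast, and vessels are what this agent shows at one hour. Whatever the tumour might gather overnight can't change that distance. I'll run the protocol as written.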